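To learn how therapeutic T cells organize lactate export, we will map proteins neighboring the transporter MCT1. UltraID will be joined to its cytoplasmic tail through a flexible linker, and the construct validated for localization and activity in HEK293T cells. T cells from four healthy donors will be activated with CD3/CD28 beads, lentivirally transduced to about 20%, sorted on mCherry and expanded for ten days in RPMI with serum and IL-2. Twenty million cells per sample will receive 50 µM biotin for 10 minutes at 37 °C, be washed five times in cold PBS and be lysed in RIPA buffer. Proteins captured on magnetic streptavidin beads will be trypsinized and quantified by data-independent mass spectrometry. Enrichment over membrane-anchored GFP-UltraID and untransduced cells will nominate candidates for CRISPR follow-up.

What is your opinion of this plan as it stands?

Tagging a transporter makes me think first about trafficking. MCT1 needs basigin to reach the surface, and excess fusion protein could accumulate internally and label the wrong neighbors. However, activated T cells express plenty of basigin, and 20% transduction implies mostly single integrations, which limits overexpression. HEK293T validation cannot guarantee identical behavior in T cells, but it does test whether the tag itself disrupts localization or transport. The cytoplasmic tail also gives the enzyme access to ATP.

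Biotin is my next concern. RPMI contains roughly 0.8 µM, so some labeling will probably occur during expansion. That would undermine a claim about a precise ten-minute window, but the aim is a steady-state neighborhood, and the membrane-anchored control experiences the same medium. What matters more is whether the pulse produces enough labeling in primary T cells expanded for ten days. Proliferating cells need biotin for their own carboxylases, but that alone would not predict failure at 50 µM. The answer had to be measured experimentally: in these cells, the standard ten-minute pulse can give no detectable labeling, and a usable signal can take about 500 µM for hours. These are working values from limited evidence, and the mechanism is unproven.

Would the planned controls warn of this? The HEK293T validation would pass, because the short pulse works in cell lines. Sorting on mCherry shows expression and says nothing about labeling. Membrane-anchored GFP-UltraID receives the same weak pulse, so it would fail alongside the bait. Untransduced cells yield carboxylases and bead binders, as would every other sample, so the runs would look technically sound. Only at the end would the lack of enrichment emerge, and it could be blamed on MCT1 or leave chance differences to steer the CRISPR work.

I would change the labeling to 500 µM biotin for 16 hours at 37 °C in normal medium, using an aqueous stock. I would scale up once a streptavidin blot of one donor's transduced T cells shows signal clearly above the same cells without added biotin.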